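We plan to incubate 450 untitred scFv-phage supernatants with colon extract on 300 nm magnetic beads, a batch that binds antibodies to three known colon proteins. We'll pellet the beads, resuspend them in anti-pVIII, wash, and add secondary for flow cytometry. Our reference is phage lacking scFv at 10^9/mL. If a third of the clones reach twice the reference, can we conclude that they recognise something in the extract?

Many would ask whether the extract really coupled, but your three antibodies answer that.

My hesitation is that a blank at one concentration is standing in for samples at many. Background from incidental sticking tends to grow with the amount added, so a sample can beat such a blank just by containing more. When free phage are spun away before the primary, background and scatter rise between 10^9 and 10^10/mL. Your reference sits at the bottom of that rise, so your third could include high-yielding clones that recognise nothing, and you couldn't tell which they were.

Adding the antibody with the supernatant still present can keep background low and level from 10^8 to 10^10/mL. The free phage probably compete for excess antibody, yet leave enough signal to pick out binders. The evidence is from one system, so compare both orders on a dilution series of your reference, with a known binder if you have one.

If the advantage holds, drop the first spin. Add anti-pVIII to the mixture at 1 µg/mL, shake for an hour, then pellet and wash once. Divide each clone's fluorescence by the average across the control series, and treat ratios of two or more as candidates to confirm on sections.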